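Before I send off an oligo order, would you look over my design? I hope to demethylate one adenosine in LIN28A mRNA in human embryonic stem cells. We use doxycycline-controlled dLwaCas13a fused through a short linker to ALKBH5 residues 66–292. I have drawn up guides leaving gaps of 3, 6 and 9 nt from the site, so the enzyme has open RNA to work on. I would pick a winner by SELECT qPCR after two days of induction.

I would change the order, because all three guides could fail. Your editor can lower methylation when the spacer lies across the adenosine even where spacers alongside do nothing. ALKBH5's liking for open RNA is a poor guide to placement here. Even a 3-nt gap can fail, though that sharp cutoff rests on little evidence. The pattern is known at SOX2 and has only indirect support on other transcripts, so let your assay confirm it for LIN28A.

Order two spacers that include the site. For the first, try 28 nt complementary to positions −14 to +13, with your adenosine at 0. Slide the second about five bases along, since the ideal position is still unknown.

Keep your 48-hour induction. Run uninduced cells, a non-targeting guide and each new guide with the inactive H204A fusion. Normalise SELECT product to LIN28A abundance and look for a rise, which indicates less methylation without giving the fraction removed. If H204A produces the same rise, do not count it as editing.

Take forward whichever covering guide gives the stronger rise that depends on the active enzyme.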